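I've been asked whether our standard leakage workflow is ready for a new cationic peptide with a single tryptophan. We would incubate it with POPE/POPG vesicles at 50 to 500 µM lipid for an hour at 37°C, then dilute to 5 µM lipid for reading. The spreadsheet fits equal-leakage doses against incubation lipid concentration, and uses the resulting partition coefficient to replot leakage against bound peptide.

Both axes of that final plot would come from the same response. Nothing independently measures the amount that supposedly drives it. If a response requires further steps after binding and cannot be undone, those steps can probably leave their mark on what gets labelled affinity.

For us, they would be insertion, translocation and defect formation. I couldn't deduce the direction of the error from that, but leakage coefficients can run severalfold above tryptophan ones, even when the lines are straight. At 100 µM lipid, using 400,000 in place of 100,000 turns 15% bound into 42%. Each bound peptide would look less effective than it is. With evidence from only one system, I have no correction factor to apply.

So the workflow gives an apparent coefficient, and I need measured free peptide for that axis. I'll prepare dye-free samples at the concentrations before dilution, in the same buffer, for the same hour at 37°C. I'll excite at 280 nm with stirring, subtract blanks, and fit two log-normal bands, taking the free band's position and width from a buffer reference. Its relative amplitude gives free peptide, and total minus free, divided by lipid, gives my axis. Because the coefficient can vary non-monotonically with peptide and lipid, I'll replace the spreadsheet's single value with interpolation between measured conditions.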